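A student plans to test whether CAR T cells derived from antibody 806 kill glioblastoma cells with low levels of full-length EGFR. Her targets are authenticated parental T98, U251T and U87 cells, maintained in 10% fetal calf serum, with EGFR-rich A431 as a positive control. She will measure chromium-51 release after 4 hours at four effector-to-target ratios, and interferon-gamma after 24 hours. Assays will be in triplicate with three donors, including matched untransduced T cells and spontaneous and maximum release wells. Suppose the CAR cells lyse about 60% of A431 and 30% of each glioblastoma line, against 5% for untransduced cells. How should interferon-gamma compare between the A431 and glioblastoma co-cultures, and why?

Antibody 806 recognises an EGFR epitope that is mostly hidden in the normal receptor but exposed on EGFRvIII and on a fraction of full-length receptors, especially when they are overexpressed. A431 carries roughly one to two million receptors per cell, so it should present many more accessible sites than the glioblastoma lines.

One possible concern is that the glioblastoma killing reflects EGFRvIII. That would require a substantial share of the targets to express the variant, whereas these authenticated parental lines, grown in serum, are not expected to express it appreciably. Another is alloreactivity or other CAR-independent activity. Matched untransduced cells give only 5% lysis against 30%, which is far too little to explain the result, and they also provide the cytokine baseline.

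The remaining consideration is how the two readouts respond to antigen. Releasing cytotoxic granules takes relatively little CAR engagement, while substantial cytokine production needs stronger, more sustained signalling. Targets with few accessible epitopes can therefore be killed while eliciting only modest secretion. Lysis also depends on each line's susceptibility, so a twofold difference in killing does not fix the cytokine ratio.

Interferon-gamma should be highest with A431 and lower with all three glioblastoma lines, although probably still above the untransduced controls. The gap may well exceed twofold, because the denser 806 epitope on A431 drives more T cells past the higher threshold for cytokine production. Absolute concentrations will vary between donors, but that ranking should hold within each.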